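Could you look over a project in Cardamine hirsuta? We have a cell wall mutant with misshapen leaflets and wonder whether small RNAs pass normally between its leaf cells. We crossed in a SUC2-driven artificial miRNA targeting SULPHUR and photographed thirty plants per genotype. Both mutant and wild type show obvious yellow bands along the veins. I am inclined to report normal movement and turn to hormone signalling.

Hold that conclusion, because RNA entering the phloem through primary plasmodesmata can bleach those bands despite faulty secondary plasmodesmata.

Express the miRNA from the epidermal ATML1 promoter, so that it must cross secondary channels to bleach the mesophyll. The approach rests on limited Arabidopsis evidence, so first verify epidermis-specific expression in Cardamine. Cross one reporter line into your mutant and look for partly greener blades with SULPHUR still silenced in isolated epidermis. Even if the mutant contains less miRNA, compare its mesophyll/epidermis miRNA ratio with the reporter parent's. A drop points to impaired movement.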